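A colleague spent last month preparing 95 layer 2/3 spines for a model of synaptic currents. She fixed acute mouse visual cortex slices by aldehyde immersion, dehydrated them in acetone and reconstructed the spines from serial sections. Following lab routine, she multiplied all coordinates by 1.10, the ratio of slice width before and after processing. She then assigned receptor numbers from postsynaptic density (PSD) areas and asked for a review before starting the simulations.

Return to the original tracings and give heads and PSDs their own factors. Reasonable opening values are 1.22 for head diameter, 1.49 for head membrane area, 1.81 for head volume and 1 for PSDs. Then reassign the receptors from the unscaled PSD areas. Necks should not receive the head factor.

Slice width says little about individual structures. Immersion fixation followed by dehydration can contract heads considerably while PSDs hold their dimensions. Her multiplier adds only a third to head volume, where about 80% may be needed, and it gives every synapse about a fifth more area and receptors.

These replacement values are tentative, since the effect has not appeared consistently across laboratories. To test them, she should process tissue from the same mice by both her protocol and high-pressure freezing, measuring about 300 profiles from each. The square root of the multiplier that best aligns the head area distributions is her diameter factor. PSD lengths need their own comparison. Running the simulations on original and revised geometry will show how much the choice matters.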